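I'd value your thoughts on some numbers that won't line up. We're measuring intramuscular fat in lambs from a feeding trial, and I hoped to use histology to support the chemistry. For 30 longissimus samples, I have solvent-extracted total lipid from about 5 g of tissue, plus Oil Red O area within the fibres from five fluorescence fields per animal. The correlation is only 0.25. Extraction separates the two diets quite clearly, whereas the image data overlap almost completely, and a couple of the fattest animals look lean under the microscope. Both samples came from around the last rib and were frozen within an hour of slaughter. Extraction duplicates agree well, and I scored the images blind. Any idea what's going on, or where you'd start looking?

Most likely, the two methods are measuring different fat. Extracted lipid in lamb longissimus varies mainly with marbling adipocytes between fibres and fascicles, which your measurement excludes. A fat lamb can have lean fibres, so both results may be right.

I'd check these in order:

- Look for missing adipocytes. Scan whole sections from the two fat animals that look lean and two chemically lean ones. More adipocytes in the fat pair would support this explanation. Then measure adipocyte area as a percentage of tissue in all 30, using three to five well-spaced sections each.
- Check your sampling. Five fields cover very little tissue, and oxidative fibres hold much more lipid than glycolytic ones. If fields within an animal vary widely, score 15 to 20 on a systematic grid.
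- Consider extraction trimming. Leftover subcutaneous fat or epimysium inflates the result, and duplicates from one mince would still agree.

Adipocyte lipid easily smears or washes out of cryosections, so counting their outlines on H&E is often more reliable. Spare tissue fixed and embedded in paraffin works for this.

If adipocyte area tracks extraction, you have your supporting histology. If it remains too patchy, keep extraction as the primary measure and report lipid within fibres as a separate outcome.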